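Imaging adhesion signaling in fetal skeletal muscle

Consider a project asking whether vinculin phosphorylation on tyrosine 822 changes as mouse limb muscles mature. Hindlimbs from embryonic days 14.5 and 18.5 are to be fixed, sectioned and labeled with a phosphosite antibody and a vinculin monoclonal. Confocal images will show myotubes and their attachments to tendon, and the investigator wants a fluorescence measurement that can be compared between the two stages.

The choice that matters most is which pixels to count. It seems logical to accept phospho-staining only where the parent protein is visible, but two antibodies against one protein need not give the same picture. In the fixed developing mouse heart, vinculin monoclonals outline adhesions, while specific pY822 staining is largely scattered through the cytoplasm as puncta, possibly because phosphorylation hides the monoclonals' epitopes. Whether limb muscle behaves likewise is unsettled. Analysis without a total-protein mask is nevertheless the default, because it takes little extra effort and preserves any such signal.

Begin by staining homozygous Y822F limbs of each age beside the experimental sections. Their vinculin lacks the phosphorylatable tyrosine, so they reveal nonspecific labeling. If these are unavailable, substitute phosphatase-treated sections, which test only whether binding needs phosphate. Include no-primary and single-antibody slides as well.

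Identify myotubes with alpha-actinin, and image their bodies as well as their attachments. Derive a threshold from the negative controls. Finally, compare the stages by pY822 intensity per unit myotube area, counting puncta whether or not vinculin is visible beneath them.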